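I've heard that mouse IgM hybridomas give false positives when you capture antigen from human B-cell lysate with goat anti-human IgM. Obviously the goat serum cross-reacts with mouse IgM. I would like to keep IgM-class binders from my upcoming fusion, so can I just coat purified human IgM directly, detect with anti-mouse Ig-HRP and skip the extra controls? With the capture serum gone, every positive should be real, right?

Keep the controls. The false positives do occur, even with adsorbed reagents, but recognition by the serum is only one possible explanation. Mouse IgM might instead stick to plastic, blocker or other proteins, which direct coating may not cure.

Run irrelevant mouse IgM at a supernatant-like concentration on three surfaces, all without lysate: your capture coat, non-immune goat Ig, and blocker alone. Signal confined to the capture coat points to recognition by the serum. Direct coating is then the first thing to try, with irrelevant IgM and antigen-free wells included. Signal on the other surfaces too points to stickiness.

For IgG clones, there is a route that works either way. Run protein G-HRP on F(ab')2-coated plates, since protein G binds intact goat IgG, and keep anti-mouse Ig alongside for its better subclass coverage. Then isotype the hits and retest without lysate. However, the protein G assay removes all IgM signals, including the binders you want.

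Since you are after IgM, run the three-surface comparison before committing your purified antigen.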